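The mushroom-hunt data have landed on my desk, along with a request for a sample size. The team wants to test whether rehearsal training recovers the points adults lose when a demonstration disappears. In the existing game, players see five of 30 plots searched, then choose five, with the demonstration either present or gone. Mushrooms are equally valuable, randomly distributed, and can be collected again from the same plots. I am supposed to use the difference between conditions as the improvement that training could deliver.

I first need to know how much of that difference is plausibly forgetting. When a demonstration disappears, a minority may reproduce it wholesale, even with practice and a good grasp of the rules. They already retain every plot, so rehearsal might do little for them. Using the average gap could leave us badly underpowered.

1. I'll confirm that both conditions received the same spread of demonstrations, from zero to five finds. Poor ones expose copying best.

2. I'll count each player's omitted mushroom plots, M, and repeated empty plots, F, then graph the two rates to look for a separate cluster.

3. I'll flag trials matching all five plots, except after five finds, when copying is correct. I'll also flag trials avoiding all five, except after no finds.

4. I'll classify anyone showing either pattern on at least half their eligible trials and compare prevalence between conditions. This is the decisive step, so I'll inspect the distribution and try other cutoffs. Evidence on how common copying is remains thin, and I need our own estimate.

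5. I'll check chance matching. With N plots, k picks and h finds, remembering only the finds and guessing the rest gives an exact match with probability 1/C(N−h, k−h), where C counts combinations. For three finds here, that is 1/C(27, 2), or 1/351.

6. I'll graph errors against demonstration quality. Copiers should do worst after poor demonstrations and make no errors after perfect ones, where people forgetting finds will still slip.

7. I'll compute expected mushrooms lost as (1−p)M + pF, with p the chance that an undemonstrated plot pays. I'll report the overall gap, then show how it changes without habitual copiers. This is descriptive, since condition affects who copies.

If the gap mostly vanishes, I'll calculate sample sizes for a range of smaller benefits. I'll also propose first asking players about their aims and testing location and outcome recall separately, because copying could reflect saved effort, an assumed recall test or forgotten outcomes.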